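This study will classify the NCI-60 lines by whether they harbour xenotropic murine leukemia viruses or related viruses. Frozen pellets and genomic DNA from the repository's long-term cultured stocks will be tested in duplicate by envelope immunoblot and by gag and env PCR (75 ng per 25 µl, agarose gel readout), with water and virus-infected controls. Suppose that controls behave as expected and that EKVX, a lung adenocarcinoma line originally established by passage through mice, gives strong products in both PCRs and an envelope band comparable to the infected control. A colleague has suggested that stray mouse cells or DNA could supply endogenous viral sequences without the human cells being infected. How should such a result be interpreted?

I first want to know what separates EKVX from its controls, apart from possible infection. It has been through mice, and the water control says nothing about mouse material carried within a sample. Mouse genomes contain dozens of related proviruses, so even one cell's DNA among the roughly ten thousand human genomes in 75 ng could amplify. Both gag and env would appear, duplicates would agree, and endpoint PCR could make a trace look strong. On the PCR evidence alone, my colleague would have a fair point.

Would that same contamination explain the blot? DNA alone supplies no envelope protein. Some mouse cells do express endogenous envelope, but an immunoblot has no exponential amplification. With similar loading, matching an infected culture would take a substantial population of strongly expressing mouse cells. Stroma from the original xenograft is normally diluted away during long-term culture, and a persistent mouse population that large is unlikely to have gone unnoticed in such a well-characterised line. The two methods therefore do not share the same vulnerability to trace contamination.

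I also wonder whether the antibody might recognise a human protein in EKVX that the control cells lack. That protein would have to be abundant, run at the envelope's size and happen to occur in a line positive for both viral genes. Infection explains all of this much more simply, especially since xenotropic viruses readily infect human cells and passage through mice offers a direct route.

I would classify EKVX as infected with a xenotropic MLV or related virus and expressing its envelope, most likely acquired during mouse passage. A mouse-specific IAP or mitochondrial PCR would cheaply address my colleague's point, and I would expect it to be negative. Identifying the virus would take sequencing, and showing infectious release would take a supernatant transfer assay. The result does not imply that the patient's tumour was infected.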